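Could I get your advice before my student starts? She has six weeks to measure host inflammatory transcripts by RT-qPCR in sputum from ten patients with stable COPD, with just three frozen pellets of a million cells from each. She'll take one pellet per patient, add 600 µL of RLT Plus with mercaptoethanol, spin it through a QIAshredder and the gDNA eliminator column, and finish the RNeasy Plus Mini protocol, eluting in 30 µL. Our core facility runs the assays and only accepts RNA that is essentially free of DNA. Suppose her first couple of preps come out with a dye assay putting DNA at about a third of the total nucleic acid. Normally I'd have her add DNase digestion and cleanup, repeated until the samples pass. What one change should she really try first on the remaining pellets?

A million human cells hold roughly 6 µg of DNA, well within the eliminator's usual capacity, so overloading is unlikely and halving the input would mainly cost RNA. Viscosity should be handled by the QIAshredder. Neutrophil-rich sputum is poor in RNA, which magnifies any carryover but does not explain how the DNA got through. A DNA-selective dye can respond slightly to RNA, but rarely enough to account for a third of the total.

The pellet, however, holds more than human cells. Even in stable COPD, sputum commonly carries abundant airway and oral bacteria. RLT Plus dissolves host cells readily, but many bacteria, especially Gram-positive ones, resist it, and a QIAshredder does little to break their walls. The eliminator binds free DNA, so DNA still inside bacteria could pass through. Those cells could then lodge on the RNeasy membrane, be weakened by ethanol and washing, and release DNA into the eluate. This route is inferred, and fragmented DNA from dead neutrophils remains an alternative.

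On-column DNase could miss DNA that is still enclosed. Repeated digestion of the eluate would probably pass eventually, but each round risks losing and degrading scarce RNA, with some patients' samples treated more often than others. Breaking the bacteria at the start would instead present their DNA to the column designed to remove it. The extra bacterial RNA should not disturb human-specific assays normalized to host reference genes.

The change to try first is bead beating in the RLT Plus with mercaptoethanol, before the eliminator column, using fine beads of about 0.1 mm in short, cooled bursts. Confidence that this will suffice is moderate, so she should try it on a second pellet from the two patients already extracted, comparing DNA content and host transcript Cq values before committing the rest.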